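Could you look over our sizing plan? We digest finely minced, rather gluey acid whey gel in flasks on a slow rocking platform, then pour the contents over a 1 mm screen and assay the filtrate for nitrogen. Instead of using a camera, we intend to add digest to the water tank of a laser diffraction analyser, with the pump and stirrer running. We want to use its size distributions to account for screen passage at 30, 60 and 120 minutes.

Size the digest before it enters that tank. Gluey fragments can form clumps that survive rocking and sit on your screen, whereas dilution and pumping can pull them apart. The analyser would then report small fragments and predict too much passage.

Prepare separate flasks for screening and sizing at each time. Ease the sizing sample into a wide dish and photograph it at once beside a ruler, adding nothing. Tip the dish slightly to identify pieces that move as a unit. With watershed splitting off, convert each unit's area to d = 2√(area/π), and report the percentage of area in units above 1 mm.

Next, disperse that material and photograph it again before running the analyser. Compare the two photographs, since laser and image diameters are not interchangeable. An area-weighted median that drops by more than replicate scatter suggests clumping.

This comparison has not been validated, so pilot it with a nonsticky gel to gauge chance overlap. Also check whether material caught on the screen disperses into pieces below 1 mm.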